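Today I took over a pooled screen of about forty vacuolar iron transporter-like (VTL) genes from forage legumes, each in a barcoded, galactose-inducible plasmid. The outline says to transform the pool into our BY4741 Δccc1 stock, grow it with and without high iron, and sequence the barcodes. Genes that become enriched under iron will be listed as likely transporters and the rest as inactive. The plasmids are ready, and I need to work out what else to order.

The first thing I need is DY150 Δccc1, along with its parent. Enrichment is just growth rescue measured by sequencing, so it inherits the dependence on host strain. A VTL that helps DY150, a W303 derivative, may give BY4741 no advantage at all. Its barcode would then track the empty vector however deeply I sequenced, and replicate pools would agree on the same misleading answer.

I will build the pool in the DY150 mutant, adding barcoded empty vector, VIT1 and, if I can get one, a VTL known to rescue. Enrichment of VIT1 alone would not show that I can detect modest activity. First I will grow the controls individually in selective galactose medium to find an iron dose that separates them. Then I will calculate each barcode's frequency with iron divided by its frequency without, and compare that ratio with the empty vector's.

Little is known about how many VTLs are affected, and a parallel BY4741 pool would let me check. Any gene negative only in BY4741 cannot be called inactive. Even DY150 negatives will need gentler selection and checks of protein level and location.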